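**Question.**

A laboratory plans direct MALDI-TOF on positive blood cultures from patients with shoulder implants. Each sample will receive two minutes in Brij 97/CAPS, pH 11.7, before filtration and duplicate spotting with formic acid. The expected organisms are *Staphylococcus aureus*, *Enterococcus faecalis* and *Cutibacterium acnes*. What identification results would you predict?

**Model answer.** The preparation must destroy one component while sparing another. Such treatments often overreach, making susceptible components seem absent. Removing magnesium to split ribosomes, for instance, also releases some of their own proteins.

Here blood cells are the intended casualties, but any bacteria that break will be under-reported too. Which ones must be learned by experiment: *S. aureus* and *E. faecalis* should identify well, whereas *C. acnes* may fail entirely.

Despite its thick wall, it is reportedly lysed by this buffer and lost on filtering, as *Neisseria meningitidis* often is. Findings differ between laboratories, so test every target species in seeded blood bottles, confirming that its colonies identify. For *C. acnes*, rely on anaerobic subculture of untreated broth.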